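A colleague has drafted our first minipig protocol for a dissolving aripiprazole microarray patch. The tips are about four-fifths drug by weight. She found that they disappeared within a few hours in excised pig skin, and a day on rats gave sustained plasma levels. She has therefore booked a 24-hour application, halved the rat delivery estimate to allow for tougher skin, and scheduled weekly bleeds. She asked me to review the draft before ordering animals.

First pilot the final patch and dressing on living minipigs for 24 hours, 48 hours and a longer period. Tips made mostly of poorly soluble drug can need days to separate there, and any still attached leave with the backing. Halving the rat estimate could leave her more than tenfold too high. Buffer-soaked skin and thin rat skin probably supply water much more readily.

She should inspect used patches microscopically, assay patches, dressings and wipes, and image insertion if possible, since shallow penetration also leaves tips behind on the backing. Weekly bleeds could miss the whole exposure, so she needs samples just before removal, closely afterward and daily for the first week.

She should adopt the shortest tolerated wear at which tips are gone, residual drug levels off and plasma drug persists. Delivery is then the dose-normalized area under the plasma curve divided by its intravenous counterpart. Load minus residual is only a ceiling.

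Evidence across formulations is thin, so if no pilot is possible, the main study should compare wear times.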